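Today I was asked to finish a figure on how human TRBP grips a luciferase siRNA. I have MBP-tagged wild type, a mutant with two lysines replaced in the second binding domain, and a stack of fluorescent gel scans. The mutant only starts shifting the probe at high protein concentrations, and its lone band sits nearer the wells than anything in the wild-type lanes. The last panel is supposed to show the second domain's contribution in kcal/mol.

Why would a weaker binder of essentially the same mass run slower? TRBP self-associates, and disabling a domain may have encouraged multimers. If so, dividing the Kd values would compare different reactions. Charge or shape could also move the band, so I need an independent size.

My priority is gel filtration of each protein with siRNA at a minimum of three protein concentrations, below, near and above its binding midpoint. I'll blot the fractions for protein. If apparent mass keeps growing, I'll suspect multimerization, and if it holds steady, I probably have a defined complex. I need an RNA-only run because duplexes can elute larger than their mass, and protein-only runs to see whether assembly depends on RNA. Light scattering can resolve doubtful stoichiometries.

The panel gets ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only if the compositions agree. Failing that, it gets apparent Kd values and sizes, cross-checked with a deletion verified to be monomeric. I can't simply correct the ratio, since avidity and protein sequestration would push it in opposite directions.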